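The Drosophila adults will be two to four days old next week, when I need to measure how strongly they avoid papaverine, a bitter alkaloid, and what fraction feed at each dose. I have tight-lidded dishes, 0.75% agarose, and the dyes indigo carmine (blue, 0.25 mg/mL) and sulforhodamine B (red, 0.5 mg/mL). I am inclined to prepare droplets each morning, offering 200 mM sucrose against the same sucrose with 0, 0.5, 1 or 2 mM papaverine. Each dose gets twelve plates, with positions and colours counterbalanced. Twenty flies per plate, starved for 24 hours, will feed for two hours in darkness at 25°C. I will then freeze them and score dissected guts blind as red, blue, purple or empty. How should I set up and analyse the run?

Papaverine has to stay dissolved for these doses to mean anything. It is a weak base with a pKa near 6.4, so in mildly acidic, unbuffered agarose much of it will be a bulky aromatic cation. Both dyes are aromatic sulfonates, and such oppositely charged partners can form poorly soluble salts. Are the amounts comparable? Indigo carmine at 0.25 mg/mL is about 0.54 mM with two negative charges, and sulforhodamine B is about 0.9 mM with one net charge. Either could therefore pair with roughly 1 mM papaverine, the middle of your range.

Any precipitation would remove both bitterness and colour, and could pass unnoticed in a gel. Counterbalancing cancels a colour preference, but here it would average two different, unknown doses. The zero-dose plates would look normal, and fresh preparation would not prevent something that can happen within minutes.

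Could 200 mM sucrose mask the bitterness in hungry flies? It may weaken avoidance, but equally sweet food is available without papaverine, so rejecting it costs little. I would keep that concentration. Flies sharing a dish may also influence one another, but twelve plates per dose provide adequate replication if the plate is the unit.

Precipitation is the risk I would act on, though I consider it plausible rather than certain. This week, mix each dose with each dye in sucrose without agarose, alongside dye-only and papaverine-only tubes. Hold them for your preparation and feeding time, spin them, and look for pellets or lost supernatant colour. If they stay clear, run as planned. What if only one dye loses colour? You still need individual gut scores to learn what fraction fed, and only one dye has to tolerate papaverine for that. The other can mark plain sucrose. A fixed assignment no longer cancels colour preference, but your zero-dose plates measure that directly.

The charge arithmetic cannot pick the vulnerable dye. It took an experiment to find that indigo carmine tends to become less visible over time with papaverine. Support for this is slim and qualitative, and precipitation remains only a possible cause. Since it happens in agarose food, unchanged tubes would need confirming in the gel.

I would therefore plan on red papaverine against blue sucrose throughout, alternating positions. Include real agarose droplets in this week's check to confirm that red persists, and read each dose against the zero-dose baseline. For each plate, calculate avoidance as blue minus red over all coloured flies, and feeding as coloured over total flies. I am reasonably confident that this preserves both measurements.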